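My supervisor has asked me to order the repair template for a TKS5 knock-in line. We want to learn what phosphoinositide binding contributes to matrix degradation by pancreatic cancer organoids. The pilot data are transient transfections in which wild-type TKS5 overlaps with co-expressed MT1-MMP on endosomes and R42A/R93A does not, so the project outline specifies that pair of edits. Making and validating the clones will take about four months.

Before spending those months, I need an allele that removes just the activity we are asking about. The pilot's striking phenotype is a poor reason to choose this one. R93A alone takes TKS5 off endosomes and breaks its association with MT1-MMP, although lipid binding largely survives. R42A alone wipes out detectable lipid binding with association preserved and only a small drop in recruitment. If organoids carrying both edits stopped degrading matrix, I could not say which loss was responsible.

So R42A is my provisional order, with R93A as a separate comparison line. First I will transfect each into our cells, as whole protein and as PX domain, blot the immunoprecipitates for MT1-MMP, and test lipid binding alongside. I will also quantify signal within endosome masks at comparable expression. Each allele must lose one activity and keep the other before I commit, and I must not reject R42A because it still forms puncta.

Its mild localisation defect is known mainly under MT1-MMP overexpression. It could be larger in the organoids, so I will measure recruitment again in the finished clones.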